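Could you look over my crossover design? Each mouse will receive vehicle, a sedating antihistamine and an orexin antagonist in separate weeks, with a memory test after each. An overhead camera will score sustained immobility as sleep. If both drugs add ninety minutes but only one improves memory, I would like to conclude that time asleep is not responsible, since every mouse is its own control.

Using the same mouse does not cancel an error that changes with the drug. In amyloid-model mice, piezo scoring of movement and breathing can overstate sleep more under high-dose doxepin than under lemborexant. Your camera is also indirect, so uneven error is a risk to check.

Record EEG/EMG alongside video in a subset under all three treatments, using your doses and timing, balanced order and washouts. Accept the match only if the confidence interval excludes a between-drug EEG difference that is substantial relative to the gain. Otherwise, report video-estimated sleep and leave duration open.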